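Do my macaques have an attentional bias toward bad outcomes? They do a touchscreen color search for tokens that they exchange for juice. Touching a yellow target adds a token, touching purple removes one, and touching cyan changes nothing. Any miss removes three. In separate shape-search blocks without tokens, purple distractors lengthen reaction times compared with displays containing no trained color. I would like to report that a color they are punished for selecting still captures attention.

That report would describe a rewarded action as punished. Touching purple leaves a monkey two tokens better off than missing it. Your baseline also mixes value with target history, so compare purple with cyan.

Retrain with fresh, counterbalanced colors, making expected payoff for a hit minus payoff for a miss negative for the loss color. Remove the miss penalty everywhere. Let a loss hit subtract one token 80% of the time and add one 20% of the time. Invert this for gain, and keep neutral at zero. Next, make each trial's target the color with the fewest hits so far, choosing randomly among ties, so that successful practice stays matched.

Humans playing for small sums generally go on responding under these rules. I cannot promise that extensively trained monkeys will, so pilot while plotting omissions by color and block. Net tokens will be near zero, so supply juice independently too.

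You cannot ask monkeys about strategy, but rising omissions confined to the loss color would suggest that they are detecting it and declining, which could itself train attention toward it.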